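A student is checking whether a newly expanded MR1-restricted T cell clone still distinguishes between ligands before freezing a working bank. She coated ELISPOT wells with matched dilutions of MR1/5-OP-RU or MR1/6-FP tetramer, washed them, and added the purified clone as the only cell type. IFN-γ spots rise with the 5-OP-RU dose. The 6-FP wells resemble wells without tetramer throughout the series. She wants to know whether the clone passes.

**1. When does an apparently silent 6-FP control need another look?**

It needs one when soluble tetramer is given to dendritic cells. MR1/6-FP that does nothing on plastic can then activate a clone at high concentrations. The evidence comes from one clone, and the mechanism is unknown. In that format, you would test the control at every dose with the dendritic cells included.

**2. Does that concern affect this plate?**

It does not, because the tetramer is immobilized and the wells contain only T cells. No dendritic cells are there to take up the reagent, so the assay measures direct recognition. The flat control can be read at face value.

**3. How should she reach her decision?**

She should average the replicates, subtract the mean of the wells without tetramer, and compare the reagents at each coating concentration. A rising 5-OP-RU response beside background counts for 6-FP shows the expected discrimination. The clone passes, and she can freeze the bank, recording that the check used plate-bound tetramer.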